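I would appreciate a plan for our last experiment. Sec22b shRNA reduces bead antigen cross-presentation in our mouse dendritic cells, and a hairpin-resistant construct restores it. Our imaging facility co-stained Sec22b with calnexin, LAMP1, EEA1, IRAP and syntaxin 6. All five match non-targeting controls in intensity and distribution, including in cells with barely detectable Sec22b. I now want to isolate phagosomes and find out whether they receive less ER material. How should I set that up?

You can go straight to the standard recruitment assay. Interpretation becomes difficult when Sec22b knockdown also depletes storage endosomes, because losing their IRAP can independently accelerate phagosome maturation and lower cross-presentation. Your IRAP and syntaxin 6 signals are preserved even in the most depleted cells, so there is no reason to pursue that explanation.

1. Prepare non-targeting, knockdown and rescued cells in parallel.
2. Give each the same dose of ovalbumin beads for 20 minutes, wash, and collect immediately or after a 40-minute chase.
3. Label beads remaining outside the cells so that you can exclude them, then disrupt the cells gently to release phagosomes.
4. Stain for calnexin or TAP and analyze single-bead phagosomes by flow cytometry, using the same settings throughout and a background staining control.
5. Repeat with independent cultures and compare the groups at each time point.

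If recruitment falls with knockdown and returns with rescue, report that alongside the presentation data as support for a contribution from Sec22b-dependent ER delivery.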